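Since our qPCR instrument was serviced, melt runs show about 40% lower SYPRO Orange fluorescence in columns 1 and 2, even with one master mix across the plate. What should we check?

Suspect the optical alignment or uniformity calibration first, given the timing. Read a uniform plate at 25 °C, rotate it 180 degrees and read it again before melting. Use free dye suited to that channel, or SYPRO Orange with denatured protein.

If the same instrument positions stay dim, check that the plate sits flat and nothing obstructs those wells, then rerun whichever well position, background and uniformity calibrations your model allows. If that fails, send both reads to the engineer and request realignment.

If the dimness follows the samples, check dispensing and sealing. If it appears only on heating, look for lost volume from uneven lid pressure.

Meanwhile, those columns are usable for Tm if their curves are clean and controls match the other columns within about 0.3 °C.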